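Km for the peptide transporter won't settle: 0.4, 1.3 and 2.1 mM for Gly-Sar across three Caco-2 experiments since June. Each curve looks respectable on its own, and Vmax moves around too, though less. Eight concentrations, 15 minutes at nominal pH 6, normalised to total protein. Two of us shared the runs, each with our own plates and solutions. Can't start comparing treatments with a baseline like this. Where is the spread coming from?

My first suspect is the actual pH during uptake. PepT1 is proton coupled, so its apparent Km depends on pH, and separately made solutions that are nominally pH 6 may differ. Use one shared batch of bicarbonate-free buffer with 10 to 25 mM MES, adjusted at 37°C. Check every concentration after adding Gly-Sar, and again after incubation. Rinse twice beforehand, since leftover medium raises the pH.

Next is the 15 minute incubation, which may outlast the initial rate as substrate accumulates and the proton gradient runs down. Plates with more transporter will be distorted more. Run 1, 2, 5, 10 and 15 minutes at your lowest and highest concentrations, and choose a time that is linear for both, probably 3 to 5 minutes.

Third is nonsaturable uptake, which pushes both fitted Km and Vmax upwards while leaving a respectable curve. Span about 0.05 to 10 mM, measure tracer uptake with 50 mM unlabelled Gly-Sar, and subtract that linear component. Refit the existing data today with a linear term and consistent weighting, and look at the confidence intervals, since the three values may differ less than they seem to. Check the stock calculations too, because a concentration error goes straight into Km.

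Cell age and passage mainly affect Vmax, and could explain that part of the spread. Fix the seeding density, feeding schedule and assay day, usually day 14 to 21, and stay within about ten passages.

The quickest way to locate the problem is to measure the pH of any leftover solutions, then have both people run both sets of solutions on one batch of cells on the same day. If Km follows the solutions, it is pH or stock concentration. If it follows the person, compare timing and washing. If all four agree, suspect the cultures and thaw a shared vial.

Expect a Km around 1 mM, repeatable within about twofold, and give every treatment its own same-day control curve.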